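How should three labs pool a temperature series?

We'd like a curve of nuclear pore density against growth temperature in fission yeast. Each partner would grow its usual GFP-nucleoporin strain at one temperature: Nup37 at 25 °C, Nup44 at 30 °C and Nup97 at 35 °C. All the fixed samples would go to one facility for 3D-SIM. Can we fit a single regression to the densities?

That slope would mix temperature with marker. Differently tagged nucleoporin strains give repeatably different counts, even on one microscope, and the explanation is still open.

Send everyone the same strain. Have each lab include a 30 °C control in every run, and divide its densities by that control's mean. Ask the facility for unreconstructed images too, and check the trend against total nuclear fluorescence per surface area, since falling counts alone don't demonstrate pore loss. Then fit your curve to the ratios from that single strain.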